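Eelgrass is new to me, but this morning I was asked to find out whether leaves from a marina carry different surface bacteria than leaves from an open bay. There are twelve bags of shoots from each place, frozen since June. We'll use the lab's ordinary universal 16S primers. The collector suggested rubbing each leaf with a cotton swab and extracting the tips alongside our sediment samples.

Eelgrass has chloroplasts in its outermost cells, exactly where a swab does damage, and our primers will copy their DNA. The sediment kit's bead beating could make that worse. On seaweed, even frozen, washing off the bacteria and separating them before lysis can reduce this waste. That experience covers only a few algae, so for a flowering plant I need a pilot against swabs.

Here is what I'll do with triplicate portions.

1. I'll thaw the shoots, trim away rhizomes and the growing leaf bases, and cut 1.5–5 g into even lengths.
2. I'll submerge these in sterile phosphate-buffered saline with 1% BFR Peroxyvir. Its detergents and enzymes loosen biofilm that saline alone would leave behind. Another brand would need checking, because lysed bacteria would lose their DNA to the discarded liquid.
3. I'll give them two hours on the shaker at 180 rpm and 25 °C.
4. I'll settle leaf fragments at 300 × g for 15 minutes and move the liquid to clean tubes.
5. I'll harvest cells from that liquid at 10,000 × g for 10 minutes at 4 °C.
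6. I'll extract without beads, beginning with GeneJET Genomic.

I won't pick a winner by DNA concentration, since host DNA inflates it and inhibitors can make it useless. Instead I'll try PCR on undiluted, tenfold and hundredfold diluted extracts. If only diluted ones amplify, I'll clean them further or try QIAamp Fast DNA Stool, which suits inhibitor-rich kelp.

Where leaf fluorescence permits, I'll inspect SYTO9-stained surfaces before and after the wash. I'll sequence reagent blanks, then compare bacterial read counts, the proportion of taxa common to all three replicates, and the chloroplast share, f. Dividing the bacterial reads I want by (1 − f) sets the final depth.

Both sites must get the same preparation, because recovery itself shifts abundances. Fewer chloroplast reads won't prove that the profile is more accurate.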